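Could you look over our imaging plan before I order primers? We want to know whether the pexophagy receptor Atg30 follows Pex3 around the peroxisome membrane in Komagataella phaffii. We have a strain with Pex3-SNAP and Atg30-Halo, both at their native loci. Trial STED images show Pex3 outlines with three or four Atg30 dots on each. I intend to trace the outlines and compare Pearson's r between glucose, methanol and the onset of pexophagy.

Rebuild the strain with Pex3-Halo and Atg30-GFP. Image Pex3 by STED with silicon rhodamine, and record Atg30 confocally beforehand.

Those dots locate Atg30, but make a poor intensity profile. Only some molecules carry dye, and STED samples few per spot, so chance detection pulls r towards zero. A rise in expression could then pass for increased colocalisation. Halo generally labels more densely than SNAP, so it belongs on the protein defining your contour.

1. Pilot glucose, where Atg30 should be faintest. The preference for GFP rests on observed signal quality rather than measured bias, so check that its profiles are reproducible. Keep your Atg30-Halo strain to confirm location.
2. Check registration, trace each Pex3 outline, and sample both channels along it.
3. Report the distribution of r alongside GFP intensity, and compare it with circularly shifted profiles.
4. Compare mean GFP on exposed membrane and at contacts, matching growth time and organelle size.

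Your conclusions will hold at roughly 250 nm resolution. Near-zero values from smaller or dim peroxisomes cannot establish independence.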